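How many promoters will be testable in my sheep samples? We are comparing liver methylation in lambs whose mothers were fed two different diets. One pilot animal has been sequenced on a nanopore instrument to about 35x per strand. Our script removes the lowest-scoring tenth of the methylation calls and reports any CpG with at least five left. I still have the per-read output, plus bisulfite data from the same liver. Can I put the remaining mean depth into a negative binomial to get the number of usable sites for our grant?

Every read crossing a CpG yields a call whose confidence depends partly on the surrounding sequence. Reads at one site share that sequence, so some sites are likely to be ambiguous almost every time. They can lose nearly all their calls while mean depth barely moves. Your model spreads the losses randomly and will predict under 1% extra dropout, when about a tenth of island sites could disappear. More sequencing may rescue few of them.

That rough figure rests on limited human evidence from one caller version, so measure it in your lamb.

1. Set one confidence threshold for the whole genome. At each CpG, record total calls N and passing calls V, treating strands as you will in the final analysis.
2. Group the sites into islands, GC-content bins, and CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6.
3. In each group, divide the number of sites with N ≥ 5 and V < 5 by all sites in that group. This filter dropout is the number your grant most needs. List sites with N < 5 separately.
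4. Base the power calculation on the actual distribution of V in your promoters.
5. Flag survivors with (N − V)/N above 0.10, and run the diet comparison with and without them. Many will be flagged by chance, but the group can be less accurate.
6. Examine bisulfite values for lost, flagged and unflagged sites separately. Losses seem to favor unmethylated CpGs, so averages over survivors may be too high. Comparing only sites that both methods report would conceal this.
7. If the losses matter, try a looser threshold or a different caller, and check its accuracy. Do not assume that turning the filter off is safe.

Treat the filter as random thinning only if your per-site failure counts look binomial.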